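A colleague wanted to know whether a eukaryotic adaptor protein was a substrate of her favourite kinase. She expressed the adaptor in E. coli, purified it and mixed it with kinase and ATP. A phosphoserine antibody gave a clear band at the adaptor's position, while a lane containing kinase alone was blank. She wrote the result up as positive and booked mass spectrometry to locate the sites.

A band like this comes from all the phosphate the antibody recognises, including any attached during expression. E. coli has its own kinases, and a eukaryotic protein lacking a kinase domain can emerge modified on serine, threonine and tyrosine at levels that blots and mass spectrometry detect. Her kinase-only lane cannot reveal this because it contains no adaptor.

The missing measurement is the adaptor's starting state. She should blot the untreated stock, then run reactions with and without kinase from that same preparation. For each lane, she should divide the unsaturated phospho-signal by the amount of adaptor, then subtract the no-kinase ratio from the complete-reaction ratio. The increase must be repeatable and vanish without ATP or with inactive kinase. Pretreating with phosphatase cannot replace this comparison, since some signal may survive.

Her mass spectrometry booking should include untreated adaptor, searched for phosphate on all three residues. Only new or increased sites count towards her claim. The frequency of this background is not established, so if her stock proves blank, ordinary controls will do.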